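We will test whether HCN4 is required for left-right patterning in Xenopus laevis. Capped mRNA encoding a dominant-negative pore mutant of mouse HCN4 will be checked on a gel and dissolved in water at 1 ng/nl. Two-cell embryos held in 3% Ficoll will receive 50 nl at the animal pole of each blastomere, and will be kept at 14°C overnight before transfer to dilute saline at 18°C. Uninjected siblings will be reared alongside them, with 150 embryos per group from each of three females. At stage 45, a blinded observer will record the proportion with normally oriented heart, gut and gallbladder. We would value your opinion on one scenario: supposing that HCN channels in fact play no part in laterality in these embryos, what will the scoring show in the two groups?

Each blastomere receives 50 nl at 1 ng/nl, so the embryo takes in 100 ng of mRNA and 100 nl of water. Typical doses range from tens of picograms to a few nanograms, in about 5–10 nl per cell. The planned injection is on the scale used for oocyte expression, and it exceeds the embryo's own mRNA content.

In the first minutes, each cell swells by roughly a tenth, with local cytoplasmic displacement and possible leakage while it prepares to divide. Ficoll limits leakage but does nothing about the RNA. Over the following hours, the transcript competes with maternal messages for limited translational capacity, and its product loads the endoplasmic reticulum with membrane protein. Cleavage and gastrulation are likely to suffer, and with them the midline and the ciliated organizer that establish laterality. None of this requires HCN function. A modest injection would usually disturb situs very little, but nonspecific toxicity commonly begins at a few nanograms, so this dose is far beyond the margin. Uninjected siblings experience none of it.

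The night at 14°C is a smaller concern. It slows development, is generally tolerated and is shared by both groups. Transfer out of Ficoll should precede gastrulation, but these conditions would not explain a large difference between groups.

Even if HCN channels play no part, the groups will therefore differ. Roughly 95% or more of uninjected tadpoles should have normal situs. Many injected embryos, possibly nearly all, will die or be too malformed to score, and survivors will probably show excess heterotaxia and abnormal gut coiling, falsely suggesting a requirement for HCN4. The dose should be titrated at about 0.25–1 ng in 5–10 nl per blastomere, alongside a matched mRNA encoding an unrelated membrane protein and a wild-type rescue. Deaths should be recorded, and situs scored only in tadpoles with normal axes.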